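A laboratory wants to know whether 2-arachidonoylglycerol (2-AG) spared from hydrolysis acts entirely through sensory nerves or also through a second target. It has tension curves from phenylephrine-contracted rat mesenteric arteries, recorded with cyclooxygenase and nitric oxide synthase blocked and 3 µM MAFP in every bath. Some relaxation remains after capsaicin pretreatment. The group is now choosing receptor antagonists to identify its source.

**1. What must be settled before ordering antagonists?**

The group must learn whether the remainder requires 2-AG at all. MAFP above about 30 nM can relax these arteries independently of capsaicin-sensitive nerves. At a hundred times that level, it could create the apparent second pathway.

**2. How should the curves be repeated?**

Use 30 nM MAFP or, separately, 300 nM JZL184 for 40 minutes. Their covalent action accumulates enough to enhance 2-AG responses. Because little evidence defines the thresholds, first follow contracted segments with inhibitor alone and vehicle for a whole curve, lowering the inhibitor if it reduces tone. Do not compensate with phenylephrine. Then apply 1 nM to 10 µM 2-AG cumulatively, with and without capsaicin pretreatment (10 µM for 30 minutes, then washout). Express each tension drop as a percentage of the contraction above baseline.

**3. What would justify searching further?**

Capsaicin should now nearly abolish the response. A remainder deserves attention only if it exceeds the inhibitor-only control. Even then, hydrolysis may be incomplete, and its product arachidonic acid causes capsaicin-resistant relaxation above 1 µM.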